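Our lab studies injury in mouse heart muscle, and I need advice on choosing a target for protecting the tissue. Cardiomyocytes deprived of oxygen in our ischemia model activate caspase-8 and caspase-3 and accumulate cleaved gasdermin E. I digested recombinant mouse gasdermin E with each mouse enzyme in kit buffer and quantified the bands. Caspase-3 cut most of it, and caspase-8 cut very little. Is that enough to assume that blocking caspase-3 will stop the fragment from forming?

It is not enough, because ischemic heart cells acidify substantially and your kit buffer is probably near neutral. Caspase-8 can cut gasdermin E markedly better at pH 6.5 and appears able to bypass caspase-3 in acidified cells. The evidence is sparse and should not be assumed to cover mouse heart, so check your own proteins.

Repeat both digests in MES and HEPES assay buffer at pH 7.4, 7.0 and 6.5, adjusted at 37 °C. Use 2 µM substrate and 100 nM enzyme, with enzyme-free partners, and quantify the fraction cut at 0, 30 and 120 minutes. At 6.5, confirm that a caspase inhibitor and the D270A mutation each prevent cleavage. Run caspase-8 on Bid at both extremes for comparison. Measure cardiomyocyte pH during ischemia, and extend the series if it falls lower.

Before choosing a target, silence each caspase separately during ischemia. Their shared Asp270 site makes the fragments indistinguishable. If cleavage persists without caspase-3 but falls without caspase-8, blocking caspase-3 alone is unlikely to do what you want.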